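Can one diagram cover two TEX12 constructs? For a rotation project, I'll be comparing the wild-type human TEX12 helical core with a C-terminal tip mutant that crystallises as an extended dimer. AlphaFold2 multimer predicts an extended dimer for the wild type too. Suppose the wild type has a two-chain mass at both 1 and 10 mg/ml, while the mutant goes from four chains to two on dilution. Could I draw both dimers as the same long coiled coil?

A solution mass tells you how many chains travel together, but cannot tell you whether they are straight. The wild-type TEX12 core forms a stubby dimer, four helices thick, and the extended models stretch it to as much as double its length. Your constructs would also differ in chain count when concentrated, which is reason enough not to give them a shared fold.

Tip-mutant tetramers are extended, but the shape of the dimers released on dilution remains uncertain. Each construct therefore needs its own small-angle X-ray scattering curve, recorded during size-exclusion elution. Load the wild type above 5 mg/ml. For the mutant, find conditions where dimers dominate, since a concentrated load will show you the tetramer.

For each curve, calculate P(r), the spread of distances within the particle, and take its longest distance as the length. Get the cross-sectional radius, Rc, by fitting ln[qI(q)] = constant − q²Rc²/2 where it is linear, with I denoting intensity and q the scattering vector magnitude. Expect around 8–9 Å from two helices or 10–14 Å from four. Then test rod and hairpin models against the entire profile.

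Draw the wild type compact, and give the mutant dimer a shape only once its own curve supports one.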